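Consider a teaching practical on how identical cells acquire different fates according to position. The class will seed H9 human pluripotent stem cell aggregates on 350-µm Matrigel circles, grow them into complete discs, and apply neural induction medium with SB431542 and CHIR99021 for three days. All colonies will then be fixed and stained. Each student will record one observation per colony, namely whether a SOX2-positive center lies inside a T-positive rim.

Starting from complete discs is a problem when colonies must form a central protrusion. Full islands mostly become domes, so that work calls for induction while bare matrix remains and a separate assessment of shape. This practical, however, records only where two markers appear, and dense colonies usually still develop a SOX2 center and a T edge. A dome serves the class perfectly well. Let the discs fill, give 10 µM SB431542 and 3 µM CHIR99021 in fresh medium daily for three days, and score the stain as planned.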